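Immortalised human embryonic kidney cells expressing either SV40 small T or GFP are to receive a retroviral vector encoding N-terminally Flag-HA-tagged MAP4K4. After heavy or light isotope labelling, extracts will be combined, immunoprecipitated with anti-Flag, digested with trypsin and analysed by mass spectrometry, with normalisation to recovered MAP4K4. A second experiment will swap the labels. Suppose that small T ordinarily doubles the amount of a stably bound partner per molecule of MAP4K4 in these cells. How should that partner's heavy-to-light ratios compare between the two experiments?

I'll begin with what this kind of isotope labelling relies on. It was developed for dividing cultured cells that replace their protein with labelled amino acids over several doublings, and immortalised kidney cells suit that well. Combining extracts before immunoprecipitation adds another requirement, which is that each partner stays with the bait it had in the cell.

That makes me wonder about exchange in the mixed lysate. A partner that comes off and rebinds during the incubation would draw on both heavy and light pools, pulling its ratio towards one in both experiments if its total abundance is equal. Swapping labels would not repair that. To erase the difference, though, most of the complexes would have to turn over before washing. This partner is specified as stably bound, so I expect little compression.

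I also wonder whether the tag or vector expression could distort binding. The same construct is in both populations, so a constant effect of the tag cancels, and normalising to recovered MAP4K4 corrects for unequal bait recovery. To change the answer, the tag would have to disrupt this particular regulation, or the bait would have to be abundant enough to exhaust the partner. Retroviral expression is usually moderate, and nothing given points to either problem. An endogenous pull-down would be useful for confirming a newly found interaction, but I see no reason to revise the stated doubling.

I therefore expect reciprocal ratios. With small T cells labelled heavy and GFP cells light, the partner's normalised heavy-to-light ratio should be about 2. With the labels swapped, it should be about 0.5. Those are +1 and −1 on a log2 scale, a fourfold difference between experiments that reflects the same twofold increase in binding, while MAP4K4 itself sits at 1 after normalisation.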